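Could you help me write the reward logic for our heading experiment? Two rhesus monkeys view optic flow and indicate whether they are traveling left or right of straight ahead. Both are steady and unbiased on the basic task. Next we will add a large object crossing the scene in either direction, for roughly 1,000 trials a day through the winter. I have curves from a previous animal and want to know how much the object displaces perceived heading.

Each choice you record arises from what the monkey sees and what it has learned will pay. If the object displaces perceived heading, scoring against true heading teaches an opposing correction. Exempting central headings from scoring leaves one-sided errors elsewhere, so the measured effect can still fade within weeks. Make the rewards follow the percept.

1. Interleave object-free trials, fixing their perceptual shift P_c at zero.
2. Fit Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c) across conditions, with heading x, lapse rate λ, cumulative normal Φ, noise S_c and one decision bias D.
3. Seed priors from your previous animal, then revise them nightly, allowing for daily variation.
4. Begin at the prior means, and update every trial once all conditions have appeared.
5. Reward rightward choices for headings above P_c's posterior mean, and leftward choices below it. Never add D, which would subsidize a side habit.

Validation is still limited, so first confirm recovery of known shifts in simulated learners, then watch for estimates declining across sessions.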